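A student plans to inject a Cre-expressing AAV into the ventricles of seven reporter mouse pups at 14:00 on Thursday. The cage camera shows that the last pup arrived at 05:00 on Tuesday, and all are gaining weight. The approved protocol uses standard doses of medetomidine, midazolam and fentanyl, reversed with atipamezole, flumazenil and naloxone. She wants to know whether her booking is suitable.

**1. What should she establish first?**

She should calculate the youngest pup's age at induction. From 05:00 on Tuesday to 14:00 on Thursday is 57 hours, comfortably within the 48-72 hour window in which pups generally tolerate this regimen.

**2. When would the same procedure need rescheduling, and does that apply here?**

It would need moving if any pup were younger than about 48 hours. Such pups can wake within minutes of reversal yet die 12-24 hours later, possibly because their hearts and breathing are immature. The boundary is approximate because evidence is limited, but her youngest pup clears it by nine hours. She has no reason to postpone, and further delay would tend to reduce vector spread.

**3. How should she proceed on Thursday?**

She should keep the booking, inject once anaesthesia is deep and reverse within 30 minutes of induction. As usual, she should provide warmth and other pain relief, since naloxone removes opioid analgesia. Routine checks of breathing, colour and milk spots continue through 24 hours, including overnight, and then daily.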